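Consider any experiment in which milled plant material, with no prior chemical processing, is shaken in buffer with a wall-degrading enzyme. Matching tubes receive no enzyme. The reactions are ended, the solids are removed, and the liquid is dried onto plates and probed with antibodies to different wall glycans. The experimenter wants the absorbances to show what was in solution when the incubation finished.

For each glycan, the amount available for coating is:

available = released by buffer + released by enzyme − lost in handling.

The readings represent the digest only if the last term is small. For arabinogalactan and rhamnogalacturonan-I, even 5 minutes at 95 °C can make it large, probably because proteins linked to them precipitate. Three things follow.

First, comparing a heated digest with a heated control cannot expose the loss, since both have suffered it. Isolating it requires replicate enzyme-free tubes that differ only in heating. Permit heat only for antibody groups where these agree within replicate variation. Existing evidence is too coarse to supply a correction factor.

Second, dissolved proteins can precipitate without any biomass present, so clarifying before boiling is no assured remedy.

Third, the reaction must be slowed another way. Give it 5 minutes on ice, then 15 minutes at 4,000 × g and 4 °C, followed by low-binding 0.2 µm filtration. Snap-freeze aliquots and hold them at −80 °C.

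Because the enzyme survives, thaw on ice immediately before coating, and test whether enzyme added to a substrate-containing control lowers its signal during drying.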